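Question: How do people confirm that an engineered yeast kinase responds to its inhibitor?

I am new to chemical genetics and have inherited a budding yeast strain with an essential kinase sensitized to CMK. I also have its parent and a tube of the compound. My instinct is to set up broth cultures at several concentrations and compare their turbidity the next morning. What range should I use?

Best answer: Use about 10 µM, but put it in agar, where it can block growth for days. Broth cultures may start recovering after roughly one division, and even a large single dose can miss a sensitive strain.

Spot matched serial dilutions of both strains on drug and solvent plates, diluting enough to separate colonies. Within three days, look for drug-dependent growth loss in the engineered strain alone.

If you need broth, assay substrate phosphorylation after 15 minutes, or replenish CMK every 20–30 minutes and verify by immunoblot. Experience varies between groups, so compare broth and agar yourself.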